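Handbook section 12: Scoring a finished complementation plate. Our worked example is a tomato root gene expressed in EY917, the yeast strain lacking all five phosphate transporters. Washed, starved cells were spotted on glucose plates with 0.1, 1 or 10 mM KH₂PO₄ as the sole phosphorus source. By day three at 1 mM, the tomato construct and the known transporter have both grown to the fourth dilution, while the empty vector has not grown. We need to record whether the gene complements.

Most people would simply compare the spots with the empty vector, and here that is right.

1. Check whether the candidate grew. A weak transporter can fail when it must supply all the cell's phosphorus, so blank spots would call for matched plates with and without 1 mM glycerol-3-phosphate to support basal growth.
2. Skip that supplement here, because clear rescue on phosphate alone is already the strongest plate result.
3. Record complementation and proceed to the usual liquid confirmation, since plates give only indirect evidence of transport.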